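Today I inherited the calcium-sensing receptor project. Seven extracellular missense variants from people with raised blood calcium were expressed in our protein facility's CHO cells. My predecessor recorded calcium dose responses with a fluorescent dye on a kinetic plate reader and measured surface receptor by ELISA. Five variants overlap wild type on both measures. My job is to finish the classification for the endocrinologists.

I should repeat those five in parathyroid-derived cells, if obtainable, and an unrelated non-production line before clearing any. Cells used for protein manufacture may fold a shaky receptor well enough to give normal curves and normal ELISA values together.

I will keep constructs, dye and timing constant, confirm that wild type rises above empty vector, and require a mild folding mutant to show its defect. Only variants within the benign range in both hosts get cleared. Such masking is sparsely documented, so a parallel CHO plate will test whether it occurs here.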